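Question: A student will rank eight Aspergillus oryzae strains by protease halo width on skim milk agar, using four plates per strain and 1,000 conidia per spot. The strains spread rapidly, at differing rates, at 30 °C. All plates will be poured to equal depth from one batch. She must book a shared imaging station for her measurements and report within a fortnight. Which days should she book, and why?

Model answer: Variation between plates might seem to demand several repeat runs, but a single batch poured evenly, with four replicates, is reasonable for a screen.

The timetable depends more on the fact that her measurement is a gap between two advancing fronts. Such a gap reflects their relative speeds, and can stay near zero however far both have travelled.

Here the fronts are protein digestion and mycelial growth. A. oryzae can cover the agar as it clears, so readings taken straight from the incubator are likely to rank the fastest spreaders too low. Replicates would repeat that bias, and an earlier booking may catch too little enzyme to measure.

She should allow time for the halos to develop without growth. At 4 °C this fungus essentially stops, while protease already released keeps working slowly. She should therefore book days 3 and 10. On day 3, she marks and photographs the colony edges, then moves every plate from 30 °C to 4 °C for seven days, wrapped against drying. On day 10, she measures colony diameter C and clearing diameter H, and reports both with the halo width, (H − C)/2.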